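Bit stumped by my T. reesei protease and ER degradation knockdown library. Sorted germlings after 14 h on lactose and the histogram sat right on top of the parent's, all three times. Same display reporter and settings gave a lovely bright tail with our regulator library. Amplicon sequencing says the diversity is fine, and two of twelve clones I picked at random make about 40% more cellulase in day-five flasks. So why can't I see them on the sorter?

Most likely you're sorting before the phenotype exists. Regulators act early, whereas degradation probably limits output only under heavy secretion. Your two hits suggest the library is fine.

Induce for days, then sort protoplasts, which fit the nozzle and retain usable fluorescence despite losing their walls. Grow 24 h on glucose, then about 72 h on 2% microcrystalline cellulose. Digest at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in 1 M sorbitol, then filter. Sort the brightest at low pressure into minimal medium with 2% glucose and 1 M sorbitol, collecting threefold extra because most die.

The best timing is uncertain, so first compare both hits with the parent this way, assaying supernatants daily. If they overlap, harvest later.

Display may still miss the gain, since secreted proteases are shared across the pool. If only supernatants diverge, try single spores in droplets with a fluorogenic cellulase substrate, though hyphae can puncture these within a day or so.

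With two hits in twelve, you could also simply screen 200 clones in deep-well plates at day five. Either way, retest winners in flasks, since brightness doesn't prove secretion.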